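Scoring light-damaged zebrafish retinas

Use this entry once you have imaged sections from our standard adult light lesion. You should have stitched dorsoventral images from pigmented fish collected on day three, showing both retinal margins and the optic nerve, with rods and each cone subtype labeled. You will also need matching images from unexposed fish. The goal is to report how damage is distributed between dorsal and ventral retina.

1. Trace the retina from margin to margin and divide it at half its arc length. The nerve lies ventrally, so dividing there can make mostly ventral rod damage appear dorsal.
2. Mark each subtype's lesion borders separately, using fixed criteria against controls, because subtypes can be damaged in different places.
3. Measure the lesion length on each side of the midpoint and express it as a percentage of half the arc, so that different eyes are comparable.
4. Record the nerve only as a reference, because normalizing nerve-based lengths cannot correct misassigned damage.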